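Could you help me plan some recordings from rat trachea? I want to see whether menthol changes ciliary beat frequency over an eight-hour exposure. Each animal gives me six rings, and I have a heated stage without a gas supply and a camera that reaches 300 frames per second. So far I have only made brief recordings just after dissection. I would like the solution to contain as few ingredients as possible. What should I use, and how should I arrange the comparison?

Start by piloting a bath that works for mouse trachea. Its support is thin and does not extend to rats.

1. Dissolve 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter. Dissect and hold the rings in it at 37–37.5 °C without added CO₂. Saline alone lets mouse cilia stop within hours, and potassium without glucose still lets them slow.
2. Run untreated rings for all eight hours alongside rings in L-15 with 10% fetal bovine serum. Check frequency, pH, beating cells per field and transport of 1 µm beads. A few survivors can beat normally while moving no fluid.
3. If the simple bath holds up, pair every menthol ring with a vehicle ring from the same rat, filmed at the same time. Untreated mouse tissue speeds up by roughly a third over such long sessions, so a before-and-after comparison could invent stimulation or conceal inhibition.

Mouse cilia keep beating without added calcium, magnesium or buffer. However, menthol can act through calcium entry, so include a calcium-containing condition before concluding that it does nothing.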